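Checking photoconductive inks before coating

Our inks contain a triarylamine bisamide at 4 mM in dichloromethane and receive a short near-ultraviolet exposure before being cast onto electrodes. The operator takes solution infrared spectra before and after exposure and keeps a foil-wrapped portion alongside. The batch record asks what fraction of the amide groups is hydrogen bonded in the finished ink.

These spectra arise from a partly oxidised mixture, because illumination in chlorinated solvent generates radical cations. Each can affect several neutral molecules, apparently by mixed-valence association, so even slight oxidation can remove substantial free N–H absorbance.

1. Measure the wrapped portion too, since inks can assemble unlit.
2. Calculate apparent bonding as α = 1 − A/(cℓε). A is the free N–H area near 3433 cm⁻¹, c the total concentration, ℓ the path length and ε the neutral monomer's integrated molar absorptivity.
3. Exclude bands near 3200 and 1566 cm⁻¹ as evidence of bonding, because oxidised species absorb there.
4. Compare N–H loss over time with 1566 cm⁻¹ growth, 820 nm absorption and TEMPO-calibrated EPR. Matching curves implicate oxidation. This check matters because the assignments rest on only two related compounds.
5. Enter the exposed value as "at most Y%, with R% radicals". Never subtract R, which omits the affected neutral molecules.
6. Record light-driven assembly only if the stack bands at 3290 and 1655 cm⁻¹ outgrow the control and scattering agrees. Work promptly, as radicals decay.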